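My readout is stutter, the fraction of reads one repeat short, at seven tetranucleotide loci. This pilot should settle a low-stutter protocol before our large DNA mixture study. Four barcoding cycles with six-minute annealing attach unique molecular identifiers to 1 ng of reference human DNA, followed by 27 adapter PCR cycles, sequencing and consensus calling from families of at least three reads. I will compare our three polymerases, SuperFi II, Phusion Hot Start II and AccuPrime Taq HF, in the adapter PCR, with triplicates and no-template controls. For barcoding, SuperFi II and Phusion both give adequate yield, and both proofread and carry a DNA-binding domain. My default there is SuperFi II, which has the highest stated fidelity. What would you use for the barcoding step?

Let's follow a stutter product through. If the polymerase slips during adapter PCR, the short copy shares its identifier with correct copies, so consensus should usually outvote it. Some early slips will get through, particularly in three-read families, but much of the difference between your three enzymes should be erased. If it slips while making the barcoded strand, though, the whole family inherits the short repeat, and consensus confirms it. So those four cycles could well supply most of the stutter that remains.

Now, is SuperFi II the best enzyme there? If it is, you'd expect low consensus stutter, fairly similar across the adapter enzymes. But if Phusion slips less, you'd see the same pattern, just sitting on a floor you could have lowered. Every sample shares the barcoding enzyme, so neither triplicates nor no-template controls would reveal that.

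Could the specifications settle it? Stated fidelity mostly reflects base substitutions. Stutter comes from the strands realigning with a whole repeat looped out, which can leave a correctly paired 3′ end and nothing for proofreading to remove. A DNA-binding domain may help by keeping the enzyme attached, but both have one, and that doesn't make them equal in their own buffers over six-minute annealing steps. Adequate yield only tells us both are usable. I can't rank them from any of this, and you'd be carrying the guess into the whole mixture study.

So I'd move the comparison to the barcoding step. Run SuperFi II against Phusion there, with your triplicates and no-template controls, and hold the adapter enzyme fixed, say as SuperFi II. Then use whichever gives lower consensus stutter across the seven loci at comparable family sizes.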